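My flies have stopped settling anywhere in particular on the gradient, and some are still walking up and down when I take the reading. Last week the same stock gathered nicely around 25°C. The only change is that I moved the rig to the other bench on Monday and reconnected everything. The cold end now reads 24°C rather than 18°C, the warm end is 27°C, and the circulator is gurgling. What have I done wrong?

You most likely let air into the cooling loop when you reconnected it, which would explain both the gurgling and the warm cold end. With only 24 to 27°C available, the flies have little to avoid, so they keep wandering.

Switch off the circulator, check for leaks and top up the reservoir with the usual coolant. Restart it, then gently tilt the plate with its outlet uppermost and tap the tubing until bubbles stop returning. Top up again afterward, and don't let the pump run dry. Keeping the reservoir above the plate helps air escape.

If the return flow stays weak, look for a kinked hose, closed valve or half-seated connector, and check that inlet and outlet aren't swapped. Bubbles that keep coming suggest a loose fitting on the suction side. If flow is good but the bath itself is warm, check that the setpoint didn't reset, cooling is on and the vents are clear. Should that fail, run the circulator through a short loop of hose. If it still won't pump or cool, borrow another and get it serviced.

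Allow about 30 minutes to stabilize, confirm that both ends are back at last week's values, and run your usual stock. Set aside the data collected since Monday, and label the hoses for next time.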